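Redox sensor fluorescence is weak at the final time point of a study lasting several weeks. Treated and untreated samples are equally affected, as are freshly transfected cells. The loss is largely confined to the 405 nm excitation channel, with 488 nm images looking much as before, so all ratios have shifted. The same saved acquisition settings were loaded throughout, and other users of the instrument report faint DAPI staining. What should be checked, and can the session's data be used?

The 405 nm light source or its delivery path has most likely lost power. Faint DAPI and equally affected fresh cells point to the instrument, and saved settings reproduce only the requested output.

Ask the facility to measure 405 and 488 nm power at the objective and compare with earlier records. Low 405 output suggests a failing source, poor fibre coupling or a degraded fibre or light guide. If power is normal, check that channel's filters, detector settings and, on a confocal, pinhole alignment. A fluorescent reference slide is a useful substitute if you have earlier images of it.

Before anyone adjusts anything, image fully reduced and oxidized sensor cells with the study settings, for example using 10 mM DTT and 1 mM diamide for roGFP. Include untransfected cells for background. This is your best chance of rescuing the session, provided the fault has been stable.

Treated and untreated samples can still be compared within that session if the 405 signal is well above background and control ratios did not drift. Express results relative to same-day controls. Raw ratios cannot be pooled with earlier ones, and comparing the degree of oxidation requires valid calibrations for both periods. If the signal is near background, reimage after repair or omit the time point. Check earlier control ratios too, as the decline may have been gradual.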